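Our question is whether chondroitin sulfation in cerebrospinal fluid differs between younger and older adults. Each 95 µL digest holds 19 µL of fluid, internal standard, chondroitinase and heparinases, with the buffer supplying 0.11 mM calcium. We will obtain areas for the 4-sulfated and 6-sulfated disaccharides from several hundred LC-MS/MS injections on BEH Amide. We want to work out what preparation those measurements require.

For isomers sharing a transition, the measured area is approximately A + fB, where f is the fraction of neighbor B falling within A's window. Accuracy requires f to stay near zero throughout the run.

Digests that are merely heated and filtered still carry calcium, which is suspected of rapidly degrading this column's separation and so raising f. Hence we add excess EDTA, after the enzymes have finished using the metal.

If the fluid contains 1.2 mM calcium, the total is 0.11 + 1.2 × 19/95 = 0.35 mM. A final 2.5 mM EDTA covers that and the magnesium. With 50 mM stock, each sample, calibrator and blank needs 95 × 2.5/47.5 = 5 µL.

We then seal, heat (95 °C, 10 minutes), centrifuge (3,400 × g, 5 minutes), ultrafilter and dilute twofold with acetonitrile in glass. The filter should be 30 kDa regenerated cellulose, because polyethersulfone and polypropylene can introduce polymer background.

Since the premise has little formal support, we verify stable resolution by reinjecting a pool, and test suppression on another column.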